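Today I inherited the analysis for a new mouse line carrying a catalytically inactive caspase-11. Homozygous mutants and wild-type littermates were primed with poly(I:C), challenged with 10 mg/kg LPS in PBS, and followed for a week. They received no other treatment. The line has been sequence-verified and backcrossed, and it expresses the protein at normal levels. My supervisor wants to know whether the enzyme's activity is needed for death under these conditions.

Would it matter if this dose also required TLR4? It would if I were using survival to identify a drug's target, because blocking either protein could rescue the animals. I would then need a challenge that primed *Tlr4*−/− mice could not withstand. Here, however, a defined mutation fixes the target, and the question concerns only necessity. A second requirement would not change the answer. I will plot Kaplan–Meier curves, run the usual log-rank test between littermates, and state the conclusion for this protocol. The dose can stand.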